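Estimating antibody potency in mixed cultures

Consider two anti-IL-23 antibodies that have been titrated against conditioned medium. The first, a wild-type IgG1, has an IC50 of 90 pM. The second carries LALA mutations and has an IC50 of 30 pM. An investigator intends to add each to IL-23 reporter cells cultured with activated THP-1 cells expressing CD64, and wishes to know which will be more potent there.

Multiply the silenced antibody's baseline by roughly ten and leave the wild-type baseline unchanged. This predicts about 300 pM and 90 pM respectively, reversing the ranking.

Soluble values transfer poorly because continuous secretion next to a responding cell appears to make neutralization more demanding. Attachment to producer CD64 compensates for that difficulty, but should not be expected to deliver potency beyond the soluble value. The multiplier has a slender evidence base and serves for range-finding. Verify it by running full premixed and co-culture curves with the same readout.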